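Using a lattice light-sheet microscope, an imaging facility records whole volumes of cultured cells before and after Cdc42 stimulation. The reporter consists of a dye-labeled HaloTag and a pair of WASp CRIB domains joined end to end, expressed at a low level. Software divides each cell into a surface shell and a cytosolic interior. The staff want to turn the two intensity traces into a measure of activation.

Begin with conservation of the reporter. Ignoring bleaching and nuclear exchange, the total T equals the membrane amount M plus the cytosolic amount C. Whatever the membrane gains, the cytosol loses, so the gain cannot exceed T − M_before. Expressed as a percentage of the available pool, it is 100 × (1 − C_after/C_before), using background-corrected values.

A good reporter therefore needs both efficient recruitment and a small M_before. Doubling the domain aims at the first but can sacrifice the second, because contiguous WASp CRIBs can reach the membrane without stimulation, however modest the promoter. Better optical sectioning cannot tell you whether that pool reflects Cdc42 activity.

It follows that the domains should be arranged differently. Make a CRIB–fluorescent protein–CRIB sandwich and a dimericTomato fusion bearing one CRIB. Each partly relieves resting localization and moves more than a single-domain control, with the dimer giving about double its depletion.

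Prelocalization is known qualitatively from one construct, and tags may matter. Compare all candidates, including yours, with free fluorescent protein at rest, and eliminate those with pronounced shells. Rank the remainder by depletion after five minutes of rapamycin-induced ITSN1 recruitment, tracking shape with a membrane marker.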